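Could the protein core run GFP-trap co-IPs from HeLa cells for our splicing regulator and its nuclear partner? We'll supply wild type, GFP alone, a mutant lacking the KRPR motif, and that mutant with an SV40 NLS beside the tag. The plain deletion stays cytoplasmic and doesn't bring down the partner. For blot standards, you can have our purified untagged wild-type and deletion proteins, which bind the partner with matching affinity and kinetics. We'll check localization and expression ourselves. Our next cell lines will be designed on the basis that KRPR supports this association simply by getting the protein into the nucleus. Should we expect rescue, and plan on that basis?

KRPR looks like part of a basic import signal, and deleting it leaves the protein cytoplasmic, so the natural prediction is that another NLS will restore the association. I want to see whether a mutant could reach the nucleus and still fail to bring down the partner.

The most direct way would be for KRPR to double as a contact site, or for its deletion to disturb the fold. But the purified deletion protein matches wild type in both affinity and kinetics. That argues strongly against either problem, and also against a complex that falls apart faster during bead washes.

A subtler possibility is that the motif is needed only in cells, for a modification, RNA binding or targeting to speckles. Those are conceivable for a splicing regulator, yet the pair already binds without the motif, and nothing described points to an additional requirement. Does the failed co-IP itself hint at one, since the proteins could mix after lysis? Not much, I think. Extraction dilutes them, and a nuclear partner may remain tied up in existing complexes, so separation in the living cell is enough to explain that result.

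Could the replacement signal interfere? The SV40 sequence binds importin alpha, but that is released in the nucleus, and placing the signal beside the tag makes obstruction of the binding surface unlikely. It is also a strong enough signal to import most GFP fusions. Poor import or unequal expression would show up in the checks already planned, while GFP alone covers background binding to the tag and beads.

Localization explains both the cellular defect and the intact binding in vitro with the fewest assumptions. I expect rescue with fairly high confidence, and would run the four co-IPs as proposed and plan the next lines on that basis.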